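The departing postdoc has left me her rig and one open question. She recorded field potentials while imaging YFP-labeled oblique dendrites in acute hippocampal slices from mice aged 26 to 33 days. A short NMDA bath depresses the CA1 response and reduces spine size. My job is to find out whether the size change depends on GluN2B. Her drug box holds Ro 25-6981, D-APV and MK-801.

The box supplies my controls: D-APV should prevent shrinkage, and MK-801 should spare it. That pattern would mean binding matters and ion flow does not, which is why Ro 25-6981 cannot settle this. It turns down current allosterically while leaving GluN2B's structural signal working.

What I lack is a competitor for the GluN2B glutamate site. I will use conantokin-G at 2 µM, with a 40-minute preincubation and continuous exposure afterward, against vehicle in about eight animals each. After a 30-minute baseline and her NMDA dose, I will image for 60 minutes. For each animal I will average the final ten minutes of F/F₀, meaning corrected spine fluorescence relative to baseline, excluding baselines that drift beyond 7%.

The field recordings cannot replace those images, because depression can weaken while shrinkage continues. They can check my peptide, though, which should cut isolated NMDA receptor potentials by around two-thirds.

Protection by the peptide would support GluN2B dependence, pending genetic confirmation. I will reconsider Ro 25-6981 if MK-801 unexpectedly prevents shrinkage.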